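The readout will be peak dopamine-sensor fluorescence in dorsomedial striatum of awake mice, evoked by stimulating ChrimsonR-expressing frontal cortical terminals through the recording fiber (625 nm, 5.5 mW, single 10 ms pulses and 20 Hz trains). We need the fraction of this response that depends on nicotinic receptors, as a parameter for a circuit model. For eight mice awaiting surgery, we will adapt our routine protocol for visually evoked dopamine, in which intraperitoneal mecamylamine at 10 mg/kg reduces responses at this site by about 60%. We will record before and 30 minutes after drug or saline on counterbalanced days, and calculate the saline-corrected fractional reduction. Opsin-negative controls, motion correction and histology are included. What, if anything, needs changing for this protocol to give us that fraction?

Your controls cover light artifacts, movement, placement and drift. The remaining issue is that the fractional reduction equals the nicotinic fraction only if the drug silences that pathway and fluorescence tracks release proportionally.

Mecamylamine at 10 mg/kg is about 50 µmol/kg, so I would expect substantial block at 30 minutes. However, your 60% reduction could reflect either complete block of a partly nicotinic response or partial block of a wholly nicotinic one. It does not establish that the dose will suffice for a stronger input.

Yours is probably much stronger. Assuming a 200 to 400 µm fiber, 5.5 mW gives roughly 45 to 175 mW/mm² at the tip, whereas ChrimsonR responds to a few. Nearby terminals should fire together and recruit cholinergic interneurons more synchronously than a visual stimulus does. The resulting acetylcholine can trigger spikes in dopamine axons, which is a threshold process. If the drive were five times threshold, you could block nearly 80% of the receptors and lose little release. Sensor saturation, especially during trains, would further hide any loss. Mecamylamine's use dependence might help during trains, but cannot guarantee block of single pulses.

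A largely nicotinic response could therefore look largely independent, and saline correction would not reveal the error. Raising the systemic dose is unattractive because ganglionic and behavioral effects are already likely.

Since the mice still await surgery, I would make two changes. First, implant a cannula aimed just beneath the fiber and replace the injection with local antagonist, such as DHβE, against vehicle, increasing the concentration until suppression plateaus. Second, run a light-power series for pulses and trains, and measure where responses are still clearly below their ceiling. Use that plateau reduction in the model as the fraction dependent on local β2-containing nicotinic receptors at the stated stimulus.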